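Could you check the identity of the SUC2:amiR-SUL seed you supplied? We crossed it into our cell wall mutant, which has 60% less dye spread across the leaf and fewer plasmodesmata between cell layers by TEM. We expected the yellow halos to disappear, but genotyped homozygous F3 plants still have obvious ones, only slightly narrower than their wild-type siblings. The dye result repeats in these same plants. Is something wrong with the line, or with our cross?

Most likely nothing is wrong with either, because SUC2 halos can persist despite a real cell-to-cell movement defect. Your wild-type siblings look as they should, and your genotyping and repeated dye result show that the mutant came through the cross. I can't verify the stock from here, but PCR across the SUC2 promoter and amiRNA precursor junction, followed by sequencing, will settle its identity.

The likely explanations for the persisting halos, in order, are these:

1. The miRNA partly bypasses your defect. It enters the phloem in older leaves, mostly through primary plasmodesmata, and unloads around the veins of young leaves. Your dye and TEM results point to secondary plasmodesmata, which form across existing walls, such as those between epidermis and mesophyll.
2. Halo width doesn't track permeability proportionally. Dye spread is measured over minutes, whereas the miRNA moves for days, and bleaching only needs a threshold amount. With simple diffusion and turnover, range scales with the square root of mobility, so even a large defect can narrow halos modestly.
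3. Reporter dosage differs between plants. The effect is usually small, but compare families that are all homozygous for the reporter.

I'd cross the mutant to a clearly bleached, fertile, single-locus ATML1:amiR-SUL line. This makes the miRNA in the epidermis, which has little chlorophyll, so bleaching requires crossing secondary plasmodesmata into the mesophyll. Look for partial regreening against wild-type siblings. That isn't guaranteed in every wall mutant, and it best indicates a movement defect if SUL mRNA stays silenced in isolated epidermis but rises in whole leaves.

Meanwhile, measure halo width blind on the same leaf from 15 to 20 plants per genotype, using several families. Express it in cell numbers as well as distance, since wall mutants often have altered cell size. Then compare amiR-SUL levels by northern blot or stem-loop RT-qPCR. Narrower halos with equal levels would support reduced movement. If levels are lower, a reduced epidermis/vasculature miRNA ratio would still suggest it. SUC2:GFP spread from veins in young leaves offers a protein comparison, though it also arrives by phloem.

Keep these families even if the halos prove essentially unchanged, since the defect may be specific to one interface.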